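An endpoint records only what has lasted until the endpoint. If the product of an early event is lost during the wait, the event itself may seem never to have happened.

Pooled screens in mouse embryonic stem cells illustrate this. A potent transcription factor starts differentiation within a day, but the responding cells then divide slowly and die more often while their neighbours multiply. After several days, too few may remain to score, and an excellent factor is overlooked.

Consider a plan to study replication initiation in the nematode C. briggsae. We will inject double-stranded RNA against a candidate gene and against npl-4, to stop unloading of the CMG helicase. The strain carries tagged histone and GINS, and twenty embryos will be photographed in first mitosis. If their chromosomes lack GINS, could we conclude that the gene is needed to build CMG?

This plan also infers what was made from what remains. Newly built helicases correspond to the responding cells, and mitosis to the delayed harvest. In C. elegans, depleting the activator SLD-2 permits GINS recruitment but leaves little mitotic CMG. Nothing is being outgrown here; inactive complexes may simply be unstable. The same false assembly call is therefore a reasonable suspicion in C. briggsae.

Mitotic absence would not establish an assembly defect. First check, with an early EdU pulse, that this species also begins replication on chromosomes still condensed from meiosis, and that cdc-45 depletion delays their decondensation. If so, leave out npl-4 RNAi and film the female pronucleus from the end of meiosis II. Both defects should prolong condensation. Given normal licensing and nuclear GINS, chromosomes without GINS would indicate failed assembly, whereas persistent GINS, together with CDC-45, would suggest failed activation.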